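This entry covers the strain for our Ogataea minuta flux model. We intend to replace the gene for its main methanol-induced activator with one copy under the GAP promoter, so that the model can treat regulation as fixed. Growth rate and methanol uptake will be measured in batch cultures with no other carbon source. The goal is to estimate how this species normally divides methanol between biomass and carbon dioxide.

1. Keep the native-promoter parent as a control. One GAP-driven MIT1 or MPP1 provides too little activator on methanol, slowing Komagataella phaffii and preventing growth of Candida boidinii. Should O. minuta behave likewise, the model would describe an impaired strain.

2. Confirm copy number in three clones, since an unnoticed second insertion could hide a shortage.

3. Grow clones and parent for several days on methanol alone, at the modelling concentration. Glucose and ethanol checks can miss the defect.

4. If the clones lag, add a copy and repeat. Two suffice in K. phaffii, whereas three only partly rescue C. boidinii, so find this species' requirement by testing.

5. Exclude lagging strains from the fit. In those two yeasts, slow cultures retain formaldehyde, which I think contributes to their poor growth.

6. Do not infer normal regulation from recovered growth. In both yeasts, extra GAP copies leave dihydroxyacetone synthase without its usual response to methanol concentration.

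7. Fit the normal fluxes to the parent's data. Use a GAP strain only at concentrations where it matches the parent, and drop it if the lag persists.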